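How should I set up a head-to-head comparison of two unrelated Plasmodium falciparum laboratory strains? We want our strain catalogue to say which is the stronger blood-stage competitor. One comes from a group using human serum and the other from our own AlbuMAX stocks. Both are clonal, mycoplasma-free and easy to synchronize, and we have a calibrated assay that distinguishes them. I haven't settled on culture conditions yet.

People often suspect that the slower strain is just carrying mycoplasma, but you have excluded that.

The harder issue is that you want a single ranking for organisms that are kept in more than one way. A competition tells you who wins under the conditions supplied. Different genotypes can respond differently to a change of diet, so the order need not survive it.

For you, the diets are serum and AlbuMAX, and swapping these really can reverse the winner between unrelated strains. No one knows why, and I couldn't predict whether your pair will do it. Choose just one, and your catalogue could be backwards for everyone using the other. You would also be racing a freshly switched strain against one that is already at home.

Treat the supplement as an experimental factor and compete the strains in both media at once. Divide a batch of RPMI 1640 containing HEPES, glutamine and hypoxanthine. Give one portion 10% non-immune, blood-group-compatible serum and the other 0.5% AlbuMAX II. Grow each strain by itself in each medium for two cycles, then combine synchronized rings 1:1 in replicate wells at 5% hematocrit and 1% parasitemia, using the same erythrocytes throughout.

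Feed daily, dilute regularly to 1%, and sample at mixing and every cycle for seven or eight cycles. Compare the slopes of the log strain ratio, and enter a result for each medium in the catalogue.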